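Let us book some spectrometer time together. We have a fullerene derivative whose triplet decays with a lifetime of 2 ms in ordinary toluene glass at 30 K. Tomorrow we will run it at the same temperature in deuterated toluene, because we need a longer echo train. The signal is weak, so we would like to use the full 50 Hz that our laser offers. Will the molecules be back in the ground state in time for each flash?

Before we reuse a lifetime, we should ask whether the new solvent could change it. That can happen when a triplet decays at only a few per second. Deuterating the glass may then take away something like one per second, a sizeable share of the total, even if the molecule itself has no hydrogens. For such a triplet, we would plan on a longer lifetime and measure it again.

But look at our number. Two milliseconds means a decay rate of five hundred per second. Take one away from five hundred, and you have changed the lifetime by about a fifth of a percent. Faster channels control this decay, and you would struggle to see the difference in a fit.

So we keep our 2 ms and do the ordinary calculation. The fraction surviving is exp[−1/(fτ)]. At 50 Hz, the flashes come 20 ms apart, which is ten lifetimes, and about five triplets in a hundred thousand remain. Yes, the molecules recover in time, and we can go ahead at 50 Hz.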